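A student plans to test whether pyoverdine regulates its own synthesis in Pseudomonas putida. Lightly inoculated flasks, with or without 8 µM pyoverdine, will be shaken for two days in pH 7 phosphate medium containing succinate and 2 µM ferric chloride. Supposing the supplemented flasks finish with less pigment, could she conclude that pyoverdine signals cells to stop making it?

Her control can acquire the test substance without her help, and such controls conceal stimulation because they are effectively treated already. Purified binding proteins can likewise ignore their true ligand, probably because they still carry it from the cells that produced them.

Her unsupplemented bacteria will be iron-limited and rich in pyoverdine. The supplement, moreover, delivers iron and eases that limitation. Output could therefore fall even if pyoverdine is an inducer, so her conclusion would not follow.

The iron salt can reverse the result. Ferric chloride at 2 µM induces synthesis, whereas fresh ferrous sulfate can repress it for two shaken days without a chelator. She should include flasks given pyoverdine first and freshly dissolved ferrous sulfate, to 2 µM, second. After confirming that their controls grow almost pigment-free, she should subtract the added 8 µM and judge induction there.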